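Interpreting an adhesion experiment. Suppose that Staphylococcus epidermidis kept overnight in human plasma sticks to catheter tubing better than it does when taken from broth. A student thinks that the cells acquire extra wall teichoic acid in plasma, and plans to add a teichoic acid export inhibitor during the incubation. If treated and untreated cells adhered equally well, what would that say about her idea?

Only adhesion is measured, so the polymer might still be elevated. In serum-held Staphylococcus aureus USA300, the export inhibitor targocil at 128 µg/ml leaves it above broth levels, whereas tarocin A1 or tunicamycin prevents the rise. In S. epidermidis, this is a risk to check. Measure teichoic acid from equal cell numbers of starting broth, plasma alone, plasma with her drug and plasma with tarocin A1. Count unchanged adhesion against her idea only if plasma raises the polymer and her drug holds it at the starting level without reducing viable counts. If it stays high, switch to an inhibitor that passes this check.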